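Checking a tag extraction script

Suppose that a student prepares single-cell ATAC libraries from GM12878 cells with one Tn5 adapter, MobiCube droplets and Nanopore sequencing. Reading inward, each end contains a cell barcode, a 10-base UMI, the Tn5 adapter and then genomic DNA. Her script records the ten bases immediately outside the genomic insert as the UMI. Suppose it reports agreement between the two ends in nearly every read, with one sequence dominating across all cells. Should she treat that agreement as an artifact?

She should. Agreement between ends can be real in this kind of GM12878 library, where about four in five reads with two barcodes carry the same UMI twice. Those reads are worth keeping when their inserts align once. Their UMIs, however, vary from molecule to molecule, and the agreement largely disappears when UMIs are shuffled among the reads of a cell.

Her script is looking in the wrong place. The ten bases next to the insert belong to the Tn5 adapter, and the UMI lies farther out. Adapter sequence is constant, so those bases will agree, apart from sequencing errors, however the two ends were primed. They would agree just as well between unrelated reads. This also explains why one sequence dominates every cell.

The reported matches are therefore a product of the extraction and say nothing about the quality of the molecules. She should discard the tag table, move the extraction window to the ten random bases between the cell barcode and the adapter, and extract the tags again from the raw reads.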